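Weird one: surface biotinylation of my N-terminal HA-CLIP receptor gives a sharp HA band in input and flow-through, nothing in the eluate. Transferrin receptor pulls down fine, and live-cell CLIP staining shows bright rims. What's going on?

My best bet is that the sharp band is immature receptor inside the cell, and your anti-HA is missing the surface form. With HA and CLIP behind a signal peptide, anti-HA can fail to recognise mature, glycosylated receptor even on a denaturing blot. That form usually runs as a broader, higher band, whereas the ER form is sharp and belongs in the flow-through. The bright rims show that CLIP reaches the surface, and transferrin receptor shows that the pull-down works.

This may not affect every construct or antibody, so first blot the same fractions with an anti-SNAP antibody that also recognises CLIP, including untransfected cells. If a higher band appears in the input and eluate, switch to that antibody, and sum both input bands for total receptor. To assign them, treat cells with about 6 micromolar tunicamycin throughout expression, which should replace the mature band with a faster one on the anti-SNAP/CLIP blot.

The surface form could also have lost its HA through proteolysis between HA and CLIP, or it may smear, aggregate or transfer poorly. Aggregation is especially likely if you boil the beads, which transferrin receptor tolerates much better than a multipass receptor does.

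If the eluate is still blank, label live cells with an impermeant fluorescent CLIP substrate, biotinylate as usual, and scan a gel of input, flow-through and eluate before and after transfer. Keep the top of the gel. If eluate fluorescence transfers but gives no antibody signal, use CLIP fluorescence or an antibody against the receptor's C-terminus. For poor transfer, try overnight wet transfer to PVDF with 10% methanol.

If fluorescence sticks in the well, or leaves the flow-through without appearing in the eluate, change the elution. With sulfo-NHS-SS-biotin, use SDS sample buffer containing 50 to 100 mM fresh DTT for 30 minutes at 37 °C. Switch to that reagent if yours is not cleavable.

If the fluorescent receptor stays in the flow-through, it is escaping biotinylation or capture, although CLIP should provide accessible lysines. Try two 15-minute rounds of fresh reagent at 0.5 mg/mL in ice-cold PBS at pH 8, and use more beads.

An Endo H digest of the input is also worthwhile, since a downward shift confirms that the sharp band is immature, although an unglycosylated immature form won't shift. If you only need relative surface levels, the CLIP gel can replace the pull-down altogether.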